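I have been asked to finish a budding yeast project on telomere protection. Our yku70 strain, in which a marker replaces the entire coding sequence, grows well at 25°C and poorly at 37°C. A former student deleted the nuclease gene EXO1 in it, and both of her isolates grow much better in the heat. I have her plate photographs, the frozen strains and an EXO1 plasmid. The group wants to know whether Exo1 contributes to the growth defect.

A deletion that rescues a heat-sensitive strain makes me ask what the original allele encodes. If it makes an unstable protein, the double mutant may simply have regained that protein, perhaps through a suppressor. Two isolates can both do so, because both face the same selection. In that case I would blot for the protein at restrictive temperature before interpreting anything.

Here the whole YKU70 coding sequence is gone. The cells are heat sensitive because they lack Ku, and there is no Yku70 to stabilize or overproduce. A blot would tell me nothing, so I can handle this as an ordinary interaction between two deletions.

First, I will streak the stocks at 25°C and confirm both deletions by PCR.

Second, I will rebuild the double mutant by crossing the single mutants and dissecting tetrads at 25°C. I will keep several spores of each genotype, which also lets me see whether better growth follows the EXO1 deletion.

Third, I will grow the wild type, both single mutants and the double mutants for a similar number of generations, match their densities, and spot tenfold dilutions at 25°C and 37°C. All four genotypes will share each plate, and I will photograph them after two and three days. The exo1 single mutant will show whether the deletion affects growth on its own.

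Fourth, I will transform the double mutant with the EXO1 plasmid or an empty vector and repeat the spotting on selective medium. Returning the gene should bring back the heat sensitivity.

If the rescue follows the deletion and the plasmid reverses it, I will report that Exo1 contributes to the poor growth of cells lacking Yku70 at 37°C. I can streak the strains today.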